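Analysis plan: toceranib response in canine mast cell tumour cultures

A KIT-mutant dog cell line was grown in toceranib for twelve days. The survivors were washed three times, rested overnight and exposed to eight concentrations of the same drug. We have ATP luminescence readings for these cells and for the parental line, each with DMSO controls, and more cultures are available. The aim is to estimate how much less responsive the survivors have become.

Curve comparison will wait until we know whether KIT is active in the survivors' DMSO wells. Inhibition can outlast washing, and a suppressed control would exaggerate tolerance. If that control were lowered by a quarter, a true viability of 60% would read as 80%. Whether toceranib behaves this way here is untested.

We will repeat the same wash and blot phosphorylated and total KIT on days 0, 1, 3, 7 and 15, and at dosing and readout. Taking r as the phospho/total ratio, recovery is (r_washed − r_on-drug)/(r_parental − r_on-drug). ERK and AKT will not serve as proxies, because other receptors can activate them.

Dose responses will then be compared across parental cells, survivors kept on toceranib, freshly washed survivors and survivors at the earliest KIT recovery. We choose the earliest point because tolerance can itself fade off drug. Each group will have change from time-zero counts reported beside DMSO-normalised viability. Growth-rate correction cannot rescue the existing plates, since it relies on the same control.

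Until recovery is shown, results will be labelled "one day after washout, with KIT suppression possibly persisting".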